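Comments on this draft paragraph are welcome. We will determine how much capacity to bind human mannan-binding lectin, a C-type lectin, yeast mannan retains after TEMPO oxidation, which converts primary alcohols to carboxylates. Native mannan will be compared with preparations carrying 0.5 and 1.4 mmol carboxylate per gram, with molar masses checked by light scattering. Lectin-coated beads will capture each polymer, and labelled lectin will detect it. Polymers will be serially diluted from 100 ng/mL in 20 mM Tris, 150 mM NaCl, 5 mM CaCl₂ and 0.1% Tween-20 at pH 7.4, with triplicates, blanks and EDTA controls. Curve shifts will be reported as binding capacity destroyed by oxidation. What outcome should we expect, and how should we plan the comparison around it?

My first question is whether oxidation removes what the lectin recognises. I know that mannan-binding lectin holds mannose through the 3- and 4-hydroxyls, coordinated to a calcium ion, whereas TEMPO attacks carbon 6. At roughly six millimoles of sugar per gram, the two preparations have about 8 and 24 percent of their residues oxidised. Most residues are untouched, and even the altered ones keep the essential hydroxyls, although exposed terminal sugars may be hit disproportionately.

That tempts me to predict little change. But the polymer has also become a polyanion, and binding depends on many weak contacts acting together. Repulsion, chain expansion or carboxylates interfering near the calcium sites could weaken each contact slightly and the whole interaction greatly. This sandwich requires binding twice, which would magnify the loss.

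Could the polymer simply soak up the calcium? At 100 ng/mL it supplies at most 0.14 micromolar carboxylate against 5 millimolar calcium, so bulk depletion is out. Chain cleavage would reduce avidity, but light scattering will reveal that. Nonspecific sticking should show up in the blanks and EDTA controls.

The charge effect survives, and nothing in the draft separates it from destroyed sites. EDTA only shows that the remaining binding needs calcium. A concentration sufficient for native mannan need not be sufficient for the oxidised polymer, where more calcium could neutralise the carboxylates and favour occupation of the lectin's sites. A single buffer could therefore make intact sites look lost.

I expect curves shifted to the right in the stated buffer, especially at 1.4 mmol per gram, with substantial recovery at higher calcium. I am reasonably confident of the shift and only moderately confident of the recovery.

I would run all three polymers at 5, 15 and 50 mM calcium, through capture, washing and detection, always comparing with native mannan in the same buffer. A sodium chloride condition matching the highest ionic strength would distinguish calcium effects from general screening. The paragraph should report shifts as apparent binding under specified conditions, since any binding that returns was never destroyed.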